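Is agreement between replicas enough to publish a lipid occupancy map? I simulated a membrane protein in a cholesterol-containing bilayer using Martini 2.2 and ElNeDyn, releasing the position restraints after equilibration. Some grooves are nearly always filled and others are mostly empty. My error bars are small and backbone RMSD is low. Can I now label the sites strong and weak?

Best answer: Check the side chains lining those grooves first. Your network acts on backbone beads, so a normally tucked-in aromatic can point into the bilayer and change binding in every replica, all at low RMSD.

Map your atomistic structure to beads. For each bulky lining residue, compare the distance x from its tip to a core backbone bead with the mapped value x₀. A lasting outward shift counts as artificial if experimental structures and atomistic simulations consistently show the residue facing inward.

Give only those residues a potential ½k(x − x₀)². Try k ≈ RT/σ², using the atomistic standard deviation σ, and tune it on orientation alone. Relaunch from the reference geometry and keep the potential active to the end of production. Confirm that the orientation holds and distant sites barely change, then publish both sets of occupancies.

How often this happens is not established, and the bias could go either way, which is why you need that comparison. If an empty groove proves intact, it may really be weak.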